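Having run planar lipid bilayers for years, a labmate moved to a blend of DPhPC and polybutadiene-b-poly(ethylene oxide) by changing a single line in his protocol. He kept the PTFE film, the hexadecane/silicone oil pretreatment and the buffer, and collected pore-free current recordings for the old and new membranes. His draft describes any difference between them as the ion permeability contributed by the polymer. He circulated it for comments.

The draft assumes that an oil which suits the lipid also suits the blend. Pure DPhPC does seal whether or not silicone oil accompanies the hexadecane. For the hybrid, however, the mixture is reported to cause leaks that hexadecane alone avoids. What he calls polymer permeability could thus come from his preparation, even though he changed only one ingredient.

He should start again with a chamber and film free of silicone, put a drop of 4% v/v hexadecane in pentane on the aperture and wait about two minutes. Both membrane types should be made this way and left to settle for five to ten minutes. He can then obtain the leak from G = [I(V) − I(0)]/V, aiming for under about 0.1 nS, and use capacitance to rule out a plug of oil.

Neither the cause nor the size of the reported leak is established, and his copolymer may behave differently. Several separate membranes for each pairing of composition and pretreatment would show whether the extra conductance needs both polymer and silicone oil.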